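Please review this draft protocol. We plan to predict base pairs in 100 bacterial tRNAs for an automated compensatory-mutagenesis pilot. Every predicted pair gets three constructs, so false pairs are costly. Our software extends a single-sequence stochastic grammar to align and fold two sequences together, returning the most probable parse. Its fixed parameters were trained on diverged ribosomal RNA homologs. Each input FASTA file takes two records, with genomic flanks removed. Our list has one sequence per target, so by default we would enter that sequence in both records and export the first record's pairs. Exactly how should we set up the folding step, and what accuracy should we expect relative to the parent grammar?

A tRNA has about 21 secondary-structure pairs, so 100 targets imply roughly 6,300 constructs. Each percentage point of false pairs wastes about 60, which makes even a modest loss of accuracy matter. Computation is manageable at 76 nucleotides, and removing the flanks has already disposed of spurious pairing with neighbouring sequence.

The advantage of folding two sequences comes from substitutions that preserve pairing. A duplicate supplies none. I might hope that it simply reproduces the parent grammar, but the parameters were trained on diverged homologs, so they treat perfect conservation as evidence. Each candidate pair is reweighted by how likely it is to remain identical, relative to two unpaired positions. Ribosomal loops are often more conserved than stems, so this could penalise pairing, although I can't establish the direction without the parameters. Even an illustrative factor of 1.5 per pair becomes nearly eightfold across a five-pair stem, enough to switch the best parse between competing folds. Duplication thus adds no information and could well perform worse than the parent.

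A real homolog at 75% identity instead supplies about 19 differences, probably including several compensatory changes. Training on rRNA concerns me less here, because the same pairing rules govern tRNA stems. Having only one sequence per target is also a small obstacle, since bacterial tRNA homologs are plentiful. Some stems will still be invariant, however, and one misplaced arm wastes 12 to 15 constructs.

I would put the target in the first record and a trimmed homolog with the same anticodon and similar length in the second, aiming for roughly 70–85% identity, then export the target's pairs. Where no partner exists, I would use the parent grammar directly. Before ordering, I would discard pairs inconsistent with the cloverleaf, allowing for long variable arms. With real partners I expect better average accuracy than the parent, though these facts don't support a percentage. The duplicate default risks systematic errors with no expected gain, so I would drop it.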